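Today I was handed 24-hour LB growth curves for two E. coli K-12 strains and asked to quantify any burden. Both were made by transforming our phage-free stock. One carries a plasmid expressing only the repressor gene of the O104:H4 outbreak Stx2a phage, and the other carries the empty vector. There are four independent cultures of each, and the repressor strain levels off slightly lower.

Low yield can reflect lysis when K-12 carries the outbreak prophage or a close relative, which can apparently induce unaided and crash an LB culture early in stationary phase. These cells carry only its repressor gene, so that prophage is not there to induce, and the usual comparison applies.

I will subtract blanks, fit ln(OD) against time during exponential growth, and calculate doubling time as ln(2)/slope. I will report the yield burden as 1 − (repressor strain's final OD/control's final OD), with a confidence interval from the independent cultures.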